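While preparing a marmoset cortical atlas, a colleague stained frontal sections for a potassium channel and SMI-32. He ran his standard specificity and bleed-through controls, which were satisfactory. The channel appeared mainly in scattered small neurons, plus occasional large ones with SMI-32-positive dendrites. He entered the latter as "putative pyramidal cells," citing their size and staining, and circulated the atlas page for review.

The entry should read "large SMI-32-positive neurons of undetermined type" for now. In macaques, SMI-32 labels some large multipolar cells that are probably interneurons, and a rare double-labeled group could consist entirely of them. That evidence is sparse and does not establish the same in marmosets, but he can check directly. Size adds little because SMI-32 staining increases with cell size, and his controls cannot flag real labeling of another cell type.

He should first see whether obvious pyramidal neurons lack the channel, which would increase suspicion. The decisive work is to trace the shared dendrites to their somata and to repeat the channel stain, unchanged, alongside neurogranin. A pyramidal body with a dominant pia-directed dendrite, together with neurogranin overlap, earns the name "pyramidal." Evenly radiating dendrites and no overlap warrant "multipolar neurons, probably interneurons." Conflicting answers should be listed as unresolved.

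GAD67 and parvalbumin staining can then test interneuron identity. He should reserve "GABAergic" for direct labeling, remembering that a GAD67-negative soma settles nothing.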